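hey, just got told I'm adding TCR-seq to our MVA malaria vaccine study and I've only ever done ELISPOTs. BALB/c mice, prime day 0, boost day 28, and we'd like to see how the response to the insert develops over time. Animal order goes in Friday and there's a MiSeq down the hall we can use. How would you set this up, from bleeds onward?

I'd run bulk TCR-beta on serial bleeds, then identify insert-specific clones from each mouse's spleen. Order eight vaccine mice, five empty-MVA controls (matched for production, dose, route and schedule) and two for practice.

Collect about 75 µL from both groups on days -7, 7, 27, 35 and 56, within your approved limits. Lyse red cells and freeze in RNA lysis buffer. Use a UMI-based mouse kit with equal RNA input, aiming for 500,000 to a million reads each (about 25 samples per MiSeq v3 run, 2x300, 10% PhiX).

At day 56, sort and sequence tetramer-positive splenocytes, or CD137-positive CD8 cells after overnight peptide stimulation if you lack a tetramer. Call clones with MiXCR and trace them back through that mouse's bleeds, since much of the expansion will target MVA itself.

Compare bulk repertoires at equal depth, crediting the insert only with changes beyond empty MVA. Diversity may fall similarly in both, so also compare V/J usage and the summed frequency of clones above 1%.

Keep your ELISpot to confirm an insert response, and freeze spare splenocytes.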